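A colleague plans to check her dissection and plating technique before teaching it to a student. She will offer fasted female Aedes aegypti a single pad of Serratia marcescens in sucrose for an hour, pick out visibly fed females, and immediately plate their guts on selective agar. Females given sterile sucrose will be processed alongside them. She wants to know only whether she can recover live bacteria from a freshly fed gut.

The single pad is appropriate here. It would deserve an objection if she meant to compare how long the mosquitoes lived. When Aedes aegypti females are maintained on dense S. marcescens in sugar, access to separate water lengthens survival, by an amount that can differ greatly between strains. A virulence comparison of that sort needs every group housed both with and without water.

Her females will be dissected straight after the meal. She is judging neither survival nor how long the bacteria stay, so a second housing condition would double the work without bearing on her question.

Her effort belongs in clean technique. She should surface-sterilize and rinse the females, since bacteria from the pad can cling to their legs and mouthparts. She should also clean the forceps between guts and plate some of the suspension to show that the agar supports the strain. Colonies from the exposed guts, with none from the sucrose controls, will show that recovery works.

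She should proceed with the suspension as the only drink.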